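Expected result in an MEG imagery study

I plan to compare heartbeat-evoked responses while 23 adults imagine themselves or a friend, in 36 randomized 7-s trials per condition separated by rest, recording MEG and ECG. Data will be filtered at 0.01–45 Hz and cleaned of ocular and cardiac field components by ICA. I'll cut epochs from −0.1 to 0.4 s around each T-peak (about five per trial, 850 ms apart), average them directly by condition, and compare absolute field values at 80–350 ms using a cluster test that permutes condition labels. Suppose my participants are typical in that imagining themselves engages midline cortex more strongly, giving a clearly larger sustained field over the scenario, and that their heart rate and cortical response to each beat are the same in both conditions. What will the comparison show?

I start with what goes into each average. Every epoch contains the response to the heartbeat plus whatever field the imagery is producing at that moment. Averaging removes activity whose sign varies between epochs, but a sustained field has the same sign throughout the scenario, so it survives even though it isn't locked to the heart.

Would anything in the processing remove it? A 0.01 Hz high-pass has a time constant of roughly 16 s, so much of a 7-s shift passes through. ICA aimed at ocular and cardiac components should leave a cortical field largely intact, and there is no baseline subtraction. The leftover difference need only be comparable to a small heartbeat-evoked effect to matter, and here it is stated to be clear. Permuting condition labels won't protect me, because the conditions really do differ. I also consider residual cardiac field, but with equal heart rates and a window after the T-peak, I have little reason to expect it to drive the result.

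I therefore expect a significant self-versus-friend cluster over sensors that see the midline sources, despite identical responses to each beat. It should look like a fairly flat offset across 80–350 ms that is already present before the T-peak, and it would be wrong to call it a heartbeat-evoked difference.

To separate the two, I would repeat the analysis many times with surrogate T-peak times drawn within the same trials, and require the real effect to exceed the surrogate distribution. I would also high-pass at about 0.5 Hz or subtract each condition's surrogate average. A pre-T baseline would remove most of the offset, but it contains cardiac activity, so I wouldn't rely on it alone. Under your assumptions, the surrogates will reproduce the difference and the corrected comparison will show none.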